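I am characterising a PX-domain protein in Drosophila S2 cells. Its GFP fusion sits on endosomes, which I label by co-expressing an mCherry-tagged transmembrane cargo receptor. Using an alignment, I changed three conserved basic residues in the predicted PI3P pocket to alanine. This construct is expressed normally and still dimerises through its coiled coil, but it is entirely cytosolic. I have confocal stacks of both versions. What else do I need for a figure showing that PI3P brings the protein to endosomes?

Endosomal fluorescence reflects every contact holding a protein on the membrane, so a diffuse mutant may have lost a lipid, a protein partner or both. Normal expression and dimerisation cannot distinguish these possibilities. In TKS5, the usual R42A/R93A mutant combines two defects. R42A eliminates detectable phosphoinositide binding but largely preserves MT1-MMP association and recruitment. R93A leaves most lipid binding intact but eliminates the other two. Your triple mutant could likewise make a minor lipid contribution look essential.

1. Make the three substitutions separately, treating the alignment as a hypothesis.
2. Test each for lipid binding and co-immunoprecipitation with candidate endosomal partners, using both full-length protein and the isolated PX domain. This matters most. Include your mCherry-tagged receptor, since the marker may be the recruiter. Look for mutants that lose one activity and keep the other, which also argues against gross misfolding.
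3. Segment endosomes in the red channel and measure GFP intensity within them. Match GFP expression and hold receptor expression constant, because excess receptor can drive recruitment. Simply calling cells punctate or diffuse can hide partial losses.
4. Image wild type during acute PI3P depletion. In mammalian cells, 6 µM SAR405 acts within 15 minutes. Confirm depletion in S2 cells with a PI3P reporter, and check that a probe for another lipid stays in place.
5. If the receptor associates, compare full-length and cytosolic-tail-deleted versions in cells lacking the endogenous receptor, which could otherwise mask a tail requirement.

Conclude that both inputs contribute if the mutants and independent perturbations agree. The TKS5 evidence comes mainly from cancer cells overexpressing MT1-MMP, and your domain's functions may not separate. Strips can also miss residual bilayer binding, and co-immunoprecipitation does not establish direct contact. For now, your legend should say that recruitment requires an intact PX domain and that the lipid contribution is unresolved.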